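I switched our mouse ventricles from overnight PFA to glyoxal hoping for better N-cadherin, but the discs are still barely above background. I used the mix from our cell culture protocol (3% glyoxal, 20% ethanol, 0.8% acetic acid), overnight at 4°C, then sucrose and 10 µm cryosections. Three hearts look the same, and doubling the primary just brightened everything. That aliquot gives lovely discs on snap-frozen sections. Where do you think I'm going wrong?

I suspect the acetic acid. It suits cultured cells, but in mouse heart even 0.8% can leave N-cadherin as faint as overnight PFA does. More primary would then just add background, as you saw. Drop the ethanol too, since it can cost some signal. Mix 3.75 mL of 40% glyoxal with 46.25 mL PBS for plain 3% glyoxal, perfuse with PBS then fixative, and immerse overnight at 4°C. Permeabilize sections for an hour in PBS with 0.5% Triton and 0.2% Tween-20. Record the fixative's pH, as it isn't clear whether acidity or acetate does the harm.

The second possibility is that overnight fixation is still masking the epitope, since glyoxal also modifies proteins. Try retrieval on the sections you have, using Tris-EDTA at pH 9 for 15 to 20 minutes at about 95°C and your original antibody dilution. Dry them well onto charged slides first, and drop to 80°C if they lift. If plain glyoxal is also weak, fix 1 to 2 mm slices for 2 to 4 hours.

Whole ventricles may also fix unevenly, so compare the edge of a section with its center. Better discs at the rim suggest poor penetration, which perfusion or thin slices should solve.

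Background could also be hiding a modest signal. If a section without primary is nearly as bright, move to a far-red secondary and, for a mouse primary, block endogenous IgG with anti-mouse Fab fragments.

The quickest test needs no new animals. Take your snap-frozen sections and give them your usual treatment, your current mix or plain glyoxal, trying each glyoxal for 10 minutes and overnight. Stain these alongside your existing glyoxal sections, with and without retrieval. If only your current mix loses the discs, blame the additives and confirm with one heart. If both lose them only overnight, shorten fixation. If 10 minutes in either does it, this antibody and glyoxal are incompatible. If all look good, the trouble lies in fixing or processing the intact tissue.

Unless another target needs fixed blocks, I would happily return to snap-freezing and fix on the slide with cold acetone or 10 minutes of PFA. If you do need fixed blocks and plain glyoxal fails, choose an N-cadherin antibody validated on paraffin sections and use it with retrieval.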